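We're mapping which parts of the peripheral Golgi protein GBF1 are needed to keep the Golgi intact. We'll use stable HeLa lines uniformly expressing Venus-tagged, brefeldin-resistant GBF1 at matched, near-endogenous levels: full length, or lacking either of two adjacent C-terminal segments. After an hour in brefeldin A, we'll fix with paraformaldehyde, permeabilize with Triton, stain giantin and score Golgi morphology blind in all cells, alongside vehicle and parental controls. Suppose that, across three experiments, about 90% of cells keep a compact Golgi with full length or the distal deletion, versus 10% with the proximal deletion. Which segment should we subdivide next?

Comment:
Before we start cloning, let's ask how that split could point us at the wrong segment. Brefeldin leaves endogenous GBF1 in the cell, stalled on membranes, and GBF1 dimerizes through its N-terminal region. Our distal deletion could therefore be borrowing an intact tail from an inhibited partner while supplying the resistant catalytic domain itself. That would limit any claim that the distal segment is dispensable everywhere. However, the proximal deletion has the same dimerization region and the same partners available, and it still fails. Even if borrowing occurs, our strongest requirement stays where it is.

Might the proximal line just have too little protein, or many cells that express none? That would be persuasive with transient transfection, but our lines are uniform and matched. Near-endogenous expression also makes it unlikely that sheer excess is hiding a serious defect in the distal deletion. And because we score every cell blind, losing a poorly anchored Venus signal during staining cannot influence which cells get counted (labs' results differ on whether such losses occur).

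We should also consider whether giantin could report a compact Golgi when the organelle has really collapsed. Some Golgi matrix proteins persist in scattered remnants after brefeldin, but giantin is membrane anchored and largely disperses, and an hour is ample. Our treated parental cells show what failure looks like, while the vehicle wells would reveal a construct that breaks up the Golgi on its own. Ninety versus ten percent over three experiments is far beyond plausible scoring ambiguity.

What remains is why the deletion fails. It might remove a membrane-binding surface, or it might disturb the folding or spacing of neighboring domains. Matched abundance argues against gross instability without settling that, but smaller deletions are how we would begin to separate those explanations, so the uncertainty sends us in the same direction.

We'll subdivide the proximal segment, keeping the assay unchanged, and we can be quite sure it is the better of the two places to look.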